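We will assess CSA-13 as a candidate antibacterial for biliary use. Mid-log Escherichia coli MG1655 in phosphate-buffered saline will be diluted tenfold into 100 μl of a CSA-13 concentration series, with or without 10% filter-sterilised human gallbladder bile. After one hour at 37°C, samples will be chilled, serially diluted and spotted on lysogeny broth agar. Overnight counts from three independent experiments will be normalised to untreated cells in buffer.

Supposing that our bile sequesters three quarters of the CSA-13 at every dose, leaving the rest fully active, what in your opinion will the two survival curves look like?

A cell entering the bile mixture first meets bile salts, at roughly 10 to 20 mM. These detergents could lower counts independently of CSA-13, but E. coli is a gut organism whose outer membrane and efflux pumps let it tolerate such exposure, as its growth on MacConkey agar illustrates. Distorting a curve spanning several logs would require substantial killing, which is unlikely in an hour. Bile might instead supply a little food, but a cell coming from buffer would manage roughly one doubling at most. The zero-drug bile sample will reveal either offset.

Within minutes, free CSA-13 binds the cell's envelope and damages its membranes. With bile present, the cell experiences only a quarter of the nominal dose. A damaged outer membrane could admit more bile salt and steepen the killing somewhat, but this would have to increase potency about fourfold to cancel the sequestration, and nothing given suggests that.

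During chilling and dilution, bile micelles disperse and may release their drug. However, the first tenfold dilution brings even the total concentration below the free level that the cell has just endured, so little additional killing should follow.

The two curves should therefore start near 100% and have much the same shape on a logarithmic dose axis, with the bile curve shifted about fourfold to the right, or 0.6 log units. Survival at 4 μg/ml with bile should resemble that at 1 μg/ml without it. Both should reach the detection limit if the series extends high enough.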